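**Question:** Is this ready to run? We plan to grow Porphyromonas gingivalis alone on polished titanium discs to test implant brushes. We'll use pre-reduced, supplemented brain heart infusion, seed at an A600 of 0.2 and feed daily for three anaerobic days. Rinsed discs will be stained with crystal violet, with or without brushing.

**Best answer:** One input is set high without a lower comparison. Yields often rise and then fall, so an apparent safety margin can be costly. When transfer RNA is captured and digested on beads, for example, excess beads can cut the signal, possibly by impeding digestion.

Your margin is the inoculum, and it might leave the brushes little to remove. On plastic coverslips, limited evidence shows that dense seeding can reduce or prevent P. gingivalis biofilm, for unknown reasons, while 0.01 works despite daily feeding. On titanium, that is only a suspicion.

Settle it first by seeding discs at 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures. Rinse at 72 hours, stain, and subtract a medium-only disc. Use the density that retains the most stain, even if it is the lowest.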